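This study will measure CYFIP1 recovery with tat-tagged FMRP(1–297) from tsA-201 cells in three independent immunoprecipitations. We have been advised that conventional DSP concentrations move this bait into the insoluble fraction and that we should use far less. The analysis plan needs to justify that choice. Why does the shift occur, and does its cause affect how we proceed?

The shift is established, but its cause is unsettled. In these cells, 0.5–1 mM DSP places most of the fragment in the pellet, beyond the reach of immunoprecipitation, whereas at 1–10 µM it is enriched in the supernatant. DSP enters cells and joins amines, and FMRP binds itself, RNA and ribosomes, so high doses may build networks heavy enough to sediment. Alternatively, they may make the whole cell resistant to mild detergent. Reducing the dose recovers the bait under either account, so the design does not depend on choosing between them.

The outcome will be the background-corrected CYFIP1 signal divided by the bait signal in each eluate. Because 10 µM might retain no more partner than no crosslinker, each replicate will include an untreated sample, and any benefit of DSP will be judged from the paired ratios.

The primary analysis will use cleared 1% NP-40 lysates from cells exposed to 10 µM DSP in PBS for 30 minutes at room temperature and quenched for 15 minutes with 20 mM Tris, pH 7.5.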